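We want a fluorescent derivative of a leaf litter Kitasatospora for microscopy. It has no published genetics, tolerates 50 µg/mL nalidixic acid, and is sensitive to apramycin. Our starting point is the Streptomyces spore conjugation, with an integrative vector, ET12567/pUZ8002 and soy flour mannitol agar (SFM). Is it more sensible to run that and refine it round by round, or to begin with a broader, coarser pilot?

Best answer. People often worry that the overlay used to remove E. coli will kill an unfamiliar recipient, but your nalidixic acid tolerance covers that.

Stepwise refinement assumes that the starting method gives some signal to improve. When a procedure moves to a new organism, it may give none, and then you cannot tell whether an adjustment has brought you closer.

That can happen even within Streptomyces, where an isolate may yield nothing on SFM however the mating is tuned, yet conjugate readily on casein starch agar. The evidence is slim and there is no known mechanism, so I can only suspect the same of its relative Kitasatospora. Still, at ten days or more per round, you could lose months and decide that the organism is inaccessible.

I would run the pilot, with agar as its main variable. Use SFM and casein starch agar, each supplemented with 10 mM MgCl₂. Add any medium on which your strain sporulates better, without assuming that this predicts mating. Give each medium two donors, your present one and the methylating S17-1, which can outperform it over tenfold in Streptomyces. Include a donor without the vector on each agar, which should give no resistant colonies.

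Leave the plates for at least ten days. Restreak slow, shiny, nonsporulating colonies under selection without added magnesium or calcium, since they could be real. Confirm by junction PCR, and refine only the combination with the most verified clones.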